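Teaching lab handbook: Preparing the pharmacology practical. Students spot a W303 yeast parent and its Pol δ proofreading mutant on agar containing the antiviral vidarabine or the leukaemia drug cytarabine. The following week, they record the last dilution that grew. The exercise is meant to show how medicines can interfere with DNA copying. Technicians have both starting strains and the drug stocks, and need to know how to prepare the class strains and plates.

Yeast growth on these drugs mainly reflects a failure to phosphorylate them, since enough gets inside on the right medium.

1. Give both strains human ADK (adenosine kinase) and DCK (deoxycytidine kinase), to activate vidarabine and cytarabine respectively. Pairing DCK with a transporter risks an unconvincing vidarabine plate.
2. Pour defined agar free of thiamine, adenine, uracil and leucine, because native transport is adequate there. Repair any markers that prevent growth on it.
3. Rehearse near 10–20 μM and adjust until only the mutant struggles, as the best dose depends on the strains.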